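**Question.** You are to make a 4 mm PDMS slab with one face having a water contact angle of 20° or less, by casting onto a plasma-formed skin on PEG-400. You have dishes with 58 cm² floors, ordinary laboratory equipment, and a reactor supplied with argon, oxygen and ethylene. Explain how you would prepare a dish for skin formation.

**Model answer.** The method asks a membrane grown on liquid to withstand a poured backing. Such a membrane buckles, and probably passes the load to the dish through its troughs, provided that the liquid is shallow enough.

Here the troughs descend about 20–50 μm. Simply adding enough PEG to cover the floor would overshoot this, leaving an incomplete skin and a slab at about 115°.

The PEG must therefore be very shallow, and the range known to work is 20–30 μm. Activate the dish with Ar/O2 plasma, weigh it, and flood it at 0.1 g/cm². Drain it under vacuum, facing downward at about 35°, initially for 60 minutes. Reweigh to find the remaining mass m in grams. The depth in micrometres is 10,000 × m/(1.123 × 58), so adjust the draining time until m is 0.13–0.20 g.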